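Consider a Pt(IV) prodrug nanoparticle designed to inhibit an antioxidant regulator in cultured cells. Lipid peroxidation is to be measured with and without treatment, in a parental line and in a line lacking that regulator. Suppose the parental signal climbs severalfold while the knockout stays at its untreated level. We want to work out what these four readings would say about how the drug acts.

Begin with how a reading is produced. Cells take up the particle, reduce the Pt(IV) and respond to the released payloads. Assume, for illustration, that the response is proportional to released drug below the assay ceiling:

P = B + U × F × S.

Here P is the treated signal, B the baseline, U the uptake, F the fraction activated and S the response per unit of active drug.

Subtract each line's baseline and divide the knockout's rise by the parental rise:

Response ratio = uptake ratio × activation ratio × sensitivity ratio.

A claim about the target concerns the last factor, but the four readings give only the product. Blaming sensitivity assumes that the other ratios equal one, which is unsafe when the deleted regulator controls reductants. Nrf2-knockout HepG2 cells can lose their response to a cisplatin–glycyrrhetinic acid nanoparticle while cisplatin still works. A smaller F is the likely reason, although U or S could also fall. Other systems need checking.

Each term therefore calls for a measurement.

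1. Obtain B from vehicle controls and report it for both lines.
2. Run free cisplatin alongside the prodrug in your own cells, since knockout responses differ between laboratories. If both fail, investigate a ceiling or general resistance. Add ligand alone and with cisplatin at matched doses. Cisplatin enters differently, so its success does not establish equal U or F.
3. Obtain U from total cellular platinum in each genotype at several times.
4. Estimate F at those times as freed ligand divided by freed ligand plus intact prodrug, using molar amounts from liquid chromatography–mass spectrometry. This assumes one ligand per prodrug, retained after release. Glutathione cannot stand in for F, because reduction can depend on protein cysteines.

When U and F are comparable, they cancel, and the lost response supports target dependence. Otherwise, match active-drug exposure before judging the target.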